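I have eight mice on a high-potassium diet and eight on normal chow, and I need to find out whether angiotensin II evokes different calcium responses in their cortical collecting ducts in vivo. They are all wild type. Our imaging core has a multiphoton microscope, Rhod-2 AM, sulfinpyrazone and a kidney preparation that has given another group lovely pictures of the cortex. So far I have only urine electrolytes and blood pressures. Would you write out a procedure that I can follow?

Your most important decision is how the dye gets in, and you should use micropuncture. Injection beneath the capsule gives lovely proximal tubules but barely labels collecting ducts. Sulfinpyrazone does not fix this, which suggests poor access, although the cause is unproven. The evidence is only qualitative, so try these starting conditions in pilot animals.

1. Exteriorise and immobilise the kidney, leaving room for a micromanipulator.
2. Dissolve Rhod-2 AM in DMSO and bring it to about 100–200 µM in saline. Fill a sharp glass pipette whose tip is a few micrometres across.
3. Give a filterable green tracer intravenously. The surface segments that fill late are distal.
4. Enter one of these, or the interstitium beside it, and infuse slowly. If the capsule blisters, you are too shallow. Repeat at several sites, withdraw, and allow about 30 minutes for de-esterification.
5. Find branching ducts with cobblestone epithelium. Proceed only if they still carry flow and their own cytoplasm is clearly brighter than in uninjected areas. Otherwise, adjust the dose or site. Reject injured cells and those with punctate mitochondrial staining.
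6. After establishing that the signal is stable for a whole recording, image at about 1 Hz for equal periods before and after angiotensin II or vehicle. Include vehicle on both diets.
7. End with local ATP, since a silent cell counts as unresponsive only if it can report a rise.
8. Subtract background and divide each trace by its level between peaks. Compare changes in mean signal and peak frequency against vehicle, then between diets, using one value per mouse.

The long baseline matters because some cells in flowing ducts flash to about triple their resting brightness without any drug. Flow probably drives this, and both diet and angiotensin II can alter flow, so measure luminal diameter as a rough guide. Avoid comparing the percentage of responding cells, which uneven loading can distort.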